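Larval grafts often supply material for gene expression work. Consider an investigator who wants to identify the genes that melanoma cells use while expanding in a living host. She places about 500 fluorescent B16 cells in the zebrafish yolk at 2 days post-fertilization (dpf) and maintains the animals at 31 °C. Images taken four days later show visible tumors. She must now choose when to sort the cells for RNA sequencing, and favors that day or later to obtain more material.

The harvest date should come from a measured growth curve, because a visible tumor need not be an expanding one. Under these conditions, B16 burden typically approaches 170% of its initial value on day 3, or 250% for tumor-repopulating cells, and falls steeply at 5 to 6 dpf. Dexamethasone prevents this fall, making host immunity a plausible but unproven cause. A late harvest could thus profile survivors of rejection and mislabel their transcripts as a growth program.

The curve is not the same in every laboratory. Yolk may support no expansion at all, even of cells that grow readily elsewhere. The investigator should therefore image pilot yolk and perivitelline grafts daily at one temperature. She calculates burden, B, as area times mean fluorescence summed over all sites, checks it against known cell numbers, and plots 100 × B(t)/B(0) by larval age and graft age.

Where a peak exists, B(peak)/B(0) describes growth and B(final)/B(peak) describes persistence. Otherwise, B(final)/B(0) suffices. She should harvest while burden is still climbing, changing sites if yolk grafts never climb.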